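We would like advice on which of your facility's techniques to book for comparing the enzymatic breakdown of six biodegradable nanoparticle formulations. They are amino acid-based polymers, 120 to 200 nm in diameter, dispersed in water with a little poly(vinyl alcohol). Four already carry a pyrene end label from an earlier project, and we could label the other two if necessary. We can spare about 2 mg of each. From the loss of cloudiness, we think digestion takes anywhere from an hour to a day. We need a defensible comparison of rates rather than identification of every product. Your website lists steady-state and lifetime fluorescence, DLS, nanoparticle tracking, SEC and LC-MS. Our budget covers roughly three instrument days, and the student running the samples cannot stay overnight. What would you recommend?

I'd book two days of DLS and one of SEC. DLS follows particle loss in all six without further labelling, and SEC checks that the chains are being cut.

First, use a bench turbidity pilot to choose one enzyme concentration that digests most formulations within a working day. Then run triplicates and an enzyme-free control at about 0.1 mg/mL and 37 °C, matching the buffer and poly(vinyl alcohol) content. At 1 mL each, that uses 0.4 mg per formulation. Rotate the cuvettes through the DLS, reading most often in the first hour, and start slow samples again one evening to cover the later times next morning.

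Compare the times to lose half the derived count rate, checking size for aggregation and including one common formulation on both days. Report these as particle disappearance rates, since scattering isn't proportional to mass and starting size affects digestion.

For SEC, freeze-dry about 0.3 mg each at the start, midpoint and end, after stopping the enzyme (PMSF suits serine proteases). Confirm solubility in the eluent, and run enzyme and poly(vinyl alcohol) blanks. Track polymer peak area as well as molar mass, because surface erosion can leave the latter unchanged.

Pyrene fluorescence is better for very fast digestions and could cross-check your four labelled formulations. If they are poly(ester amide)s, expect the I3/I1 band ratio to rise slightly from a water-like start. It can peak before digestion is complete and then partly fall back, so rank by time to the peak, not by a single reading. The response differs between polymers, so check each against a base-hydrolysed sample first. LC-MS is worthwhile only if you later need the products.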